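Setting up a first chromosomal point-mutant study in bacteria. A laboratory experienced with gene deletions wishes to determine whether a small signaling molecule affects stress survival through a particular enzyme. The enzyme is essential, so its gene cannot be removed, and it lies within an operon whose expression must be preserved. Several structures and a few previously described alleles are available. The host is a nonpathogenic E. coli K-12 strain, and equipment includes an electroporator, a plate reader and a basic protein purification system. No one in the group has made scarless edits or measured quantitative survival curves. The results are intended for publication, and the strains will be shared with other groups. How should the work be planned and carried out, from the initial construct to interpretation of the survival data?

Build a scarless allele at the native locus that preserves catalysis but loses regulation by the molecule, and compare it with both its parent and a repaired revertant.

1. Choose three or four candidate alleles from the structures and published alleles. Check which ligand contacts each spares in the best structure of the relevant functional state, since an established allele may leave part of the pocket working. For a nucleotide signal, consider removing base recognition along with a phosphate contact, though that design needs testing for your site. Avoid catalytic residues, internal promoters and the next gene's ribosome-binding site.

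2. Purify the variants and measure ligand binding, plus activity across ligand concentrations at physiological substrate levels. Advance two with near-normal kinetics and little binding or response.

3. Edit by lambda Red oligo recombineering with Cas9 counterselection on curable plasmids. Use a roughly 70-base oligo matching the lagging strand, disrupting the PAM or seed with silent changes if necessary. Electroporate at 1.8 kV in a 1 mm cuvette, recover for two to three hours at 30°C and screen about 24 colonies. If no guide fits, use sacB allelic exchange.

4. Keep two independent isolates per allele, and make the revertant and any silent-change control. Cure the plasmids, freeze immediately and sequence the genomes, watching for suppressors and rpoS mutations.

5. Check unstressed growth, enzyme abundance and downstream transcripts, since slow growth alone can improve survival.

6. Pilot a stress that kills two to three logs of the parent. Standardize medium, aeration and growth phase, for example an OD600 of 0.3. Sample before stress and at five later times, stop the stress, and plate tenfold dilutions. Count colonies at 24 and 48 hours, because optical density cannot measure survival.

7. Run at least four independent cultures across several days. Compare log surviving fractions, treating cultures as replicates and showing detection limits.

A phenotype shared by both alleles and lost on reversion implicates regulation of the enzyme, especially if the difference disappears in a strain unable to make the molecule. A partial effect suggests additional targets once you have excluded residual binding, which can make a major route look minor. A negative result is informative only if binding is lost and the signal rises under your stress. Deposit the strains with their parent and sequence data, and allow four to six months overall.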